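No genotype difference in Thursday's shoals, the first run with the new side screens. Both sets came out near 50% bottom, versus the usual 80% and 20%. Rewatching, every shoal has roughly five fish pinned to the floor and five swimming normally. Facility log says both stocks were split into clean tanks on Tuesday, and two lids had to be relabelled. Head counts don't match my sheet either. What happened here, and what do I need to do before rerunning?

The two stocks were almost certainly mixed during Tuesday's split. Five fish at 80% and five at 20% average 50%, and the relabelled lids and wrong head counts point the same way. A simple lid swap would have reversed the result, and the screens would be unlikely to split every shoal in half.

Stop any transfers or breeding from those tanks, and tell the facility manager today, since other stocks handled on Tuesday could be involved. Fin clip and genotype every fish in the affected tanks alongside known controls, housing them individually until the results are back. Don't sort them by behaviour, because that would build your expected result into the groups. Finding both genotypes in a supposedly pure tank confirms the mix. If genotyping can't establish their identity, use an untouched stock or raise replacements.

Rebuild the stocks, reconcile the counts and label the tank bodies as well as the lids. Allow about two weeks for fins to regrow and groups to settle, and have only one stock open at a time during future splits.

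Record Thursday's run as excluded for uncertain identity. The screens are still untested, so rerun verified shoals with and without them in balanced order, bearing in mind that fish already exposed to the tank may dive a little less.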